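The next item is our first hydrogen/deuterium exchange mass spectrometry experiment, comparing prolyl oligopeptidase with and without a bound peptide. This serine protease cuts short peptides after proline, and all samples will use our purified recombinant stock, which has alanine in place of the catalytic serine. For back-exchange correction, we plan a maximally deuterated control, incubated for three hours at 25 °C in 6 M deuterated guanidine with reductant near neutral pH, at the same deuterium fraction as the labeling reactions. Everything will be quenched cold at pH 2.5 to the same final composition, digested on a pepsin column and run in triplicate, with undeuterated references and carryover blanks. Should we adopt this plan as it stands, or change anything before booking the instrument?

This looks like a standard design, but I am trusting that three hours in guanidine actually deuterates the whole backbone. Nobody has measured that for this stock. If a protected core survived, I would mistake incomplete labeling for back-exchange and inflate the corrected uptake there.

How might that happen? I know prolyl oligopeptidase has a hydrolase domain and a beta-propeller, and I can imagine the propeller keeping some structure or aggregating as it unfolds. However, the usual mammalian enzyme is not exceptionally stable, 6 M guanidine both unfolds and solubilizes, and the reductant removes disulfide constraints. Exposed amides exchange in roughly seconds near neutral pH at 25 °C, while I am allowing about eleven thousand seconds. A region would need around thousandfold protection in strong denaturant to matter. An enzyme from a hyperthermophile might manage that, but nothing here suggests such a source. Essentially complete exchange is much the stronger account.

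Could the protease damage itself during that incubation? It prefers short peptides, lacks its catalytic serine and will be denatured, so I can drop that. The same substitution makes substantial cleavage of the ligand unlikely over ordinary labeling times. It might alter the enzyme's dynamics, but both states use the same mutant, so the comparison remains valid for that protein.

I also wonder whether guanidine could change pepsin digestion or deuterium loss in the control alone. It could if the quenched samples differed, but their final composition is matched. The deuterium fraction is matched too, and the blanks and undeuterated references cover carryover and starting masses. Finally, each peptide's correction is shared by the bound and unbound states, so a small shortfall in the control would rescale a difference without creating one or reversing its direction.

None of these objections holds up well enough to justify more samples or a harsher incubation, and I am quite confident the control will do its job. I will adopt the plan as it stands and book the instrument.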